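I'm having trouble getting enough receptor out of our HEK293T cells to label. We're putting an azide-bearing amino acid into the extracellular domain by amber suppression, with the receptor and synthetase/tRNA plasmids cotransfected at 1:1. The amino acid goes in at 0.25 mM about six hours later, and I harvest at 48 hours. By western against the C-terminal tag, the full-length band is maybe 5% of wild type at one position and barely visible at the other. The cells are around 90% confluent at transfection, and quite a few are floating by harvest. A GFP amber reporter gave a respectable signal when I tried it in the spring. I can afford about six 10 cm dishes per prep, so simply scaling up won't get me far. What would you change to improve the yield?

My best bet is that unhealthy cells and late, limited amino acid are costing you most. I would change these, in order:

1. Transfect at 60 to 70% confluence, and replace the medium after four to six hours. If cells still float, reduce DNA and reagent by a third.

2. Add fresh amino acid at transfection, at 0.5 to 1 mM, and replenish it with each medium change. Check the pH if the stock is in NaOH, and protect aryl azides from light.

3. Try receptor to synthetase/tRNA ratios of 1:1, 1:2 and 2:1. Suppressor tRNA is often limiting, so a multicopy tRNA plasmid helps.

4. Once the cells look healthy, try 2 mM sodium butyrate or 30 to 33 °C from 24 hours, harvesting at 72 hours.

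Screen in six-well plates using the better site, with wild type, a control without amino acid, and the GFP reporter again. Weak GFP points to reagents or cells, while strong GFP with little receptor points to the site or construct.

If yield stays low, coexpress eRF1 E55D to reduce termination, and screen several other exposed positions. I would replace the barely visible site now. Reaching 10 to 20% of wild type would be a good result, but check surface labelling too, because the western also counts receptor trapped inside.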